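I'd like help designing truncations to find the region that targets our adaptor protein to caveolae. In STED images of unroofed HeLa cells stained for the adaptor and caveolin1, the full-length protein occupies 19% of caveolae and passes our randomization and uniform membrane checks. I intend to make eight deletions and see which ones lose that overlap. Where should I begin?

Caveolae often sit so close to clathrin coats that STED blends their signals. Clathrin-associated proteins can therefore pass both your checks and match a true subset partner at around 20% overlap. Your deletions might end up mapping a clathrin-targeting region.

Before cloning, image full-length adaptor, caveolin1, and clathrin in one sample. Score individual caveolae, grouping them by distance from clathrin edges. Try several cutoffs around 100–150 nm, since none is validated. Proceed if distant caveolae retain above-chance signal, and use their occupancy as the readout for every deletion.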